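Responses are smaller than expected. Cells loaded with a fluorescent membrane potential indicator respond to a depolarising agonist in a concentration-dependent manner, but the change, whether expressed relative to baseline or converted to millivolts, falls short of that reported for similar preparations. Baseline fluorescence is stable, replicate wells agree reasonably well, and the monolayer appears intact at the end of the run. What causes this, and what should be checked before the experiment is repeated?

The likeliest causes are background fluorescence diluting the relative change, or cells that are already partly depolarised. Run a high potassium step alongside a maximal agonist dose, with cell-free wells for comparison.

If both responses are small, subtract the background and try a few dye concentrations and loading times, keeping dye in every addition. If they stay small, suspect a poor resting potential. Try lower passage cells in fresh buffer containing 4 to 5 mM potassium, and confirm by patching if possible.

If only the agonist response is small, check the stock, receptor expression and desensitisation, since slow dyes miss brief peaks.

Calibrate on the same plate, and check that the published values used a comparable dye, instrument and temperature, because relative changes transfer poorly between setups.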